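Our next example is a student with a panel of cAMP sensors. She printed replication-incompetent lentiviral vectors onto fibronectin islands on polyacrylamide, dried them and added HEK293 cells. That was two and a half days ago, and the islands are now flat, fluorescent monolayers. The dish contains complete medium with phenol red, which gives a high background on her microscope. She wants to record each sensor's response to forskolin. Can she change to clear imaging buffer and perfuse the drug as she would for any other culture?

She should exchange the medium and perfuse as usual. She can draw off the old medium from the edge, add warm imaging buffer gently down the wall, record a baseline and then switch the line to forskolin.

Some of you will hesitate, because washing a printed array can mix constructs between islands. But remember when that happens. The concern is at seeding, when a rinse may lift freshly printed vector, or barely attached cells carrying it, and deposit them next door. That is why we plate onto an unrinsed surface, wait half an hour at room temperature and incubate in the same medium.

Now look at the age of her dish. After two and a half days, the cells have spread and are already expressing their constructs. An established array tolerates both medium exchange and perfusion, so keeping the old medium would only leave her with a worse background. She should make the recording today, since by day four HEK293 cells pile into mounds that come away easily.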